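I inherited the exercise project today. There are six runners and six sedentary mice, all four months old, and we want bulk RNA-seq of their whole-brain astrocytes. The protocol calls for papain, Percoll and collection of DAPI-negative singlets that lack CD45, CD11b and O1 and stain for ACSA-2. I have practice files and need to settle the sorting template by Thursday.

What else would land in my tube? Nothing here excludes endothelium. I was about to dismiss neurons because they mostly die during digestion, but their RNA can persist in fragments, and DAPI will not flag a piece with no nucleus. Both neuronal and endothelial RNA come along with the ACSA-2-intermediate events, so simple positivity is too generous.

I will draw high and intermediate gates separately, view each on forward and side scatter, and let their distinct patterns guide the cutoff. Only the high population gets collected, under identical criteria for runners and controls. The existing exclusions stay.

First I need a qPCR pilot of unsorted suspension, high alone and high plus intermediate. Aldh1l1 should be enriched in the high tube, with Snap25, Syt1, Pecam1 and Tie1 strongly depleted. If they linger, I will tighten the cutoff. I will check them again in the libraries as log2 transcripts per million.

The fragment explanation is unproven, and I have no contamination percentage to borrow. I should also record that this gate may sacrifice some dim astrocytes.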